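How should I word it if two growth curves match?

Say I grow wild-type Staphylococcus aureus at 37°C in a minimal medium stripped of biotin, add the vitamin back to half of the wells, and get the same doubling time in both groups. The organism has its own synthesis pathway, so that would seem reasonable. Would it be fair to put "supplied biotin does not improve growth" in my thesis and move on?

That sentence would turn a result at one temperature into a claim about the organism, and it could be false just seven degrees lower. Wild-type JE2 also has its own pathway. In biotin-depleted Tris minimal succinate medium it shows no measurable rate gain from 4 nM biotin at 37°C, yet at 30°C that addition cuts about a third from the time it needs to double.

Do the 30°C assay before you write. There is disagreement between labs on this effect, and it may not carry over to your strain and medium, so make the experiment a direct check. Take one overnight culture, wash it once and bring it to OD600 0.0001. Set up four groups in triplicate, covering 0 and 4 nM biotin at 30°C and at 37°C. Shake them, read at 15-minute intervals for as long as 40 hours, and extract the exponential doubling times.

If only the cooler cultures respond, write that the benefit depends on temperature in your system. If neither set responds, report no detectable benefit under the conditions tested and move on.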